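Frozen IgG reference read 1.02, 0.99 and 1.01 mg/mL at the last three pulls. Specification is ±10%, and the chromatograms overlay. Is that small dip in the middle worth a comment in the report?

No, that dip doesn't need a comment. The three results span only 0.03 mg/mL, with a mean of 1.01 mg/mL and a relative standard deviation of about 1.5%, which is ordinary scatter for a protein concentration measurement. Assuming a nominal 1.00 mg/mL, all are within 2% of target against an allowance of 10%. The value also came back up, and the overlaying chromatograms give no hint of a change in the material.

I'd tabulate the results as usual and write something like: "Protein concentration was 0.99 to 1.02 mg/mL across the last three time points, within specification and with no apparent trend. Chromatographic profiles were comparable." Singling out the middle value would only suggest to a reviewer that you thought it was unusual.

At future pulls, a comment would be warranted if a result fell outside your trending limits, several successive values moved in the same direction by more than the method's normal variation, or the chromatogram showed a new or growing peak. If you plot the data, include the specification limits so that automatic axis scaling doesn't exaggerate small differences. For now, carry on with the existing schedule.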